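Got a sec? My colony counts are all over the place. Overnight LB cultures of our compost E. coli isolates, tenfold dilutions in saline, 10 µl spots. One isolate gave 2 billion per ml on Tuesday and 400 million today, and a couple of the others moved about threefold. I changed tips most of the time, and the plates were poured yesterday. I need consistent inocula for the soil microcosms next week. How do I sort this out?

My best bet is counting noise, with tip carryover adding to it. In a 10 µl spot of the millionfold dilution, 2 billion per ml is 20 colonies and 400 million is just four, so single spots can easily differ threefold by chance. Check your raw counts first.

These are the things I'd fix, in order:

- Count more colonies. Plate five spots per dilution and aim for at least 100 colonies in total, which brings counting error to about 10%. If spots are too crowded or sparse, spread 100 µl instead.
- Change tips at every dilution step, because carryover inflates counts. Transfer 100 µl into 900 µl and vortex each tube.
- Dry the plates. Day-old agar can be wet enough for spots to run, so give them 20 to 30 minutes open in the hood, and count while colonies are small.
- Check for clumping, which is common in environmental isolates and lowers counts. Look under the microscope, and vortex well before sampling.
- Standardise the overnights, using a fresh colony and the same volume, shaking and 16 to 18 hours each time.

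To tell these apart, make three independent dilution series from one culture of your worst isolate. Scatter among spots from the same tube points to sampling or plating, while disagreement between series points to pipetting or clumps. If everything agrees, the overnights probably did differ.

For the microcosms, set the inoculum by OD, since counts arrive a day late. Wash the cells twice in saline so you don't feed the soil LB, then adjust to an OD600 of 0.5, roughly 200 to 400 million per ml. Calibrate each isolate against plate counts on two days this week. On the day, use one suspension per isolate for all its replicates, and plate both the suspension and a time-zero soil sample. You can then express survival against the measured starting count, even if the dose is slightly off.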